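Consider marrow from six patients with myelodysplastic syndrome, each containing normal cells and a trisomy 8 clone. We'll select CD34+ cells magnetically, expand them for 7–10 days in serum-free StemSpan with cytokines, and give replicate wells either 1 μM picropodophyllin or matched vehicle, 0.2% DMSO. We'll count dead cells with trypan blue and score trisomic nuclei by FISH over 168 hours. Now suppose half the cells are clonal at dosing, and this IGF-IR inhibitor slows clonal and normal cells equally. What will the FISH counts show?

FISH with a chromosome 8 centromere probe gives two spots in a normal nucleus and three in a trisomic one. We score a few hundred nuclei per sample, so the result is a proportion, which changes only if one population gains on the other. If we slow both equally, we have fewer cells in the same mixture.

We might wonder whether a further week in serum-free medium, or the DMSO itself, could disadvantage the clone and make the inhibitor look selective. Myelodysplastic cells can grow poorly in culture, so some drift is possible, although 0.2% DMSO is usually well tolerated. However, our vehicle wells come from the same expanded cells and spend the same time in the same medium and solvent. Any loss during expansion has already happened by dosing, and any later loss from these causes will appear in the controls too. It could mislead us if we compared treated cells only with their starting value, but we have a matched control at each time point.

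We therefore expect about 50% trisomic nuclei in both treated and vehicle wells throughout the 168 hours, with no consistent gap between them across the six patients. If culture does shift the balance, both will drift in the same direction. Individual counts will scatter: with 200 nuclei scored, sampling alone gives a 95% range of roughly 43–57%.

The drug's effect will appear in the cell counts. Treated wells will contain fewer viable cells, with a larger trypan blue-positive fraction if the drug also kills. If, for example, vehicle wells reach 400,000 viable cells and treated wells reach 200,000, we will have about 200,000 and 100,000 clonal cells respectively, and FISH will read 50% in each. We would conclude that picropodophyllin inhibits growth without selectively depleting the trisomy 8 clone.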